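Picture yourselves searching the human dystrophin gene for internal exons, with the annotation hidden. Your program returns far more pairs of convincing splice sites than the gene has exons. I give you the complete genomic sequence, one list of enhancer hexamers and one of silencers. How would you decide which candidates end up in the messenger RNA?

Most people count motifs inside each candidate, which credits it for features that the entire region may share. Suppose silencers cover a tenth of two candidates. Around the first, they also cover a tenth, but around the second they cover three tenths. Your count declares a tie, yet only the second shows the local dip typical of real exons.

So measure the dip. Clip three bases off each end of the candidate. Step past twenty intronic bases upstream and six downstream to avoid the splice signals, and collect a hundred on each side. Find the fraction of bases lying under a motif in the candidate, and then in the two flanks together. Now take candidate minus flanks, and divide by the bigger number. If both are zero, call it zero. Our first candidate scores zero, and our second scores minus two thirds.

Repeat for enhancers, where you hope for a positive answer, although the gain over simple counting is smaller. Be wary of antisense Alu repeats, which show the silencer dip even without being spliced.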